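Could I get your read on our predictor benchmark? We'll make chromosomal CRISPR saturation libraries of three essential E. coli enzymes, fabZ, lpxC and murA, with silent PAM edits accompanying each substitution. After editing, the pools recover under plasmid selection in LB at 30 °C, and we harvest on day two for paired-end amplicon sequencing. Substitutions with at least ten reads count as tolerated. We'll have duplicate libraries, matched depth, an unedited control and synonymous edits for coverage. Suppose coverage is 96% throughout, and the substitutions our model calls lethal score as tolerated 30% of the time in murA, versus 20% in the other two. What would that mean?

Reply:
The tempting interpretation is that your model overcalls lethality in murA, so I tried to work out how else a lethal substitution could collect ten reads. Uneven library construction seems an unlikely explanation, given equal coverage and matched depth, provided that depth is matched per variant, since murA is much longer than fabZ. Sequencing errors are also a weak candidate, because you can require the accompanying PAM edit and measure background in the unedited control.

Repair templates deserve more attention. If they reside on the selected plasmid or linger after transformation, they carry both the substitution and the PAM edit, whether or not the chromosome can tolerate them. A primer anchored outside the homology arms largely removes that route, though your description doesn't say where yours bind.

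The explanation I cannot dismiss concerns the edited cells themselves. A cell that acquires a lethal allele still contains its previously made wild-type enzyme, and may divide several times before running short. Plasmid selection doesn't remove it, and its chromosome can be amplified after growth stops. Two days of recovery dilutes those genomes only as far as the survivors multiply, so ten reads may establish merely that the edit was made. This background need not be equal across genes, because it depends on spare enzyme capacity, turnover and manner of death. MurA loss causes lysis, which might clear DNA from a pellet faster, whereas FtsH degradation of LpxC could shorten that mutant's grace period. The net direction is hard to predict. Duplicates would reproduce the bias, and synonymous edits, being viable, cannot reveal it.

I would therefore not read 30% versus 20% as a difference in predictor accuracy. I'm confident the design cannot distinguish that from unequal persistence, although the gap could prove real. Before building the libraries, include early and internal stop codons in each gene, and score substitutions by depletion between an early sample and further outgrowth, relative to that gene's stops and synonymous edits.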